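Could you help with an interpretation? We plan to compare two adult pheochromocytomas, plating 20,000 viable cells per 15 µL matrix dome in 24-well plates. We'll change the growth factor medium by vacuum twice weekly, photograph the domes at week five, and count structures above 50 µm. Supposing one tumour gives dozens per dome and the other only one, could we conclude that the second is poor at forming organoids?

Unequal survival after dissociation is the obvious concern, but you're already matching the numbers of viable cells.

I'm more concerned that you discard some material and overlook more before describing the entire culture. When the target collects in what gets left out, totals fall, and they needn't fall equally in every sample. Soil scientists meet this when rinsing salt from mineral fractions: carbon leaves in the washings, in different amounts for different soils, and distorts the comparison.

Your losses would be in the aspirated medium and on the unphotographed floor. Pheochromocytoma organoids can emerge outside the dome from about day 14, while cells inside form a web that contracts into a dense cluster at around four weeks. Your single structure could be that cluster, in a productive well. Nobody has measured the shortfall, so you couldn't correct for it afterwards.

Make the whole well your unit. Scan wall to wall at 4×, including the dome's depth, at plating and weekly. Replace the vacuum with gentle pipetting from a clear spot, and inspect the medium before discarding it. Record outside organoids, inside organoid-like structures and dense clusters separately, excluding plated aggregates. Then compare organoids per viable cell plated, leaving the dense clusters out.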